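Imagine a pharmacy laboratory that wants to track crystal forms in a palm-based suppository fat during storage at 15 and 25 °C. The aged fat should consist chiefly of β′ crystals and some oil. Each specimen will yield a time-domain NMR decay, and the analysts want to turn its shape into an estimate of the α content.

Each phase adds its own decay, suggesting signal = α Gaussian + β/β′ damped sinc + liquid. The amplitudes measure phases only if those shapes fit them. With one fixed sinc, β/β′-rich cocoa butter shows about a fifth of its signal as spurious α. Palm fat needs checking.

Known α-free controls covering your temperatures and solids levels should give almost zero α, and an α-rich control mostly α. If so, retain this model. If not, record CPMG echoes too and test restricted distributions of shapes with non-negative amplitudes. Their benefit is established only in cocoa butter, so accept their approximate fractions once the same controls pass.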